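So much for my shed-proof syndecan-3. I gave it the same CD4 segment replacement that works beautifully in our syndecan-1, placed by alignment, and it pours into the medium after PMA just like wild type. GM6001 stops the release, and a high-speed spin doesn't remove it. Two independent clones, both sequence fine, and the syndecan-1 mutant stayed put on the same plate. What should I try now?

Your controls point to real metalloprotease cleavage, most likely outside the swap. Syndecan ectodomains are poorly conserved, so alignment can easily miss the site, and you need to locate it in syndecan-3 itself.

- Compare C-terminal stubs from mutant and wild type after PMA, adding 10 µM DAPT to preserve them. Matching sizes suggest the original site survives, while a shift suggests an alternative site, allowing for any length change.
- Screen a longer juxtamembrane replacement and overlapping 15 to 20 residue swaps transiently, checking surface expression. Keep the smallest that blocks release and preserves binding to known partners, since a lost interaction could be mistaken for an effect of blocked shedding.
- If cleavage maps within CD4 or its junctions, change the spacer or shorten the stalk to restrict protease access.

If that fails, map the stub's N terminus by mass spectrometry. Meanwhile, GM6001 can serve as a stopgap, though it also blocks shedding of other proteins.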